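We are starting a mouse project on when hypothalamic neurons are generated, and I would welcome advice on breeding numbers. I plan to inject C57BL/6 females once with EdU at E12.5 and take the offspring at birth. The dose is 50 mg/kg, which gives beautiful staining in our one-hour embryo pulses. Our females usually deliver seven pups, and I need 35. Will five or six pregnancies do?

Settle the dose before the number of matings. A one-hour pulse ends before EdU's damage to dividing cells can affect survival, whereas your new embryos will carry it for about a week. In rats, one dose above roughly 25 mg/kg can reduce the number born, while 10 to 25 mg/kg largely preserves litters and marks neurons clearly. Those limits are not established for mice, so you need your own check.

Begin with a few females at 10 mg/kg, a few at 25 mg/kg and some vehicle controls. Count live pups promptly, recording a lost litter as zero, and stain the hypothalamus. Favor the lower dose if it reads clearly, and optimize the click reaction before giving more.

Then use the treated mean m and standard deviation s to find the smallest n with n × m − 1.645 × s × √n ≥ 35. That many pregnancies gives roughly 95% assurance. Small pilots give loose estimates, so mate in waves and update the calculation as litters arrive.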